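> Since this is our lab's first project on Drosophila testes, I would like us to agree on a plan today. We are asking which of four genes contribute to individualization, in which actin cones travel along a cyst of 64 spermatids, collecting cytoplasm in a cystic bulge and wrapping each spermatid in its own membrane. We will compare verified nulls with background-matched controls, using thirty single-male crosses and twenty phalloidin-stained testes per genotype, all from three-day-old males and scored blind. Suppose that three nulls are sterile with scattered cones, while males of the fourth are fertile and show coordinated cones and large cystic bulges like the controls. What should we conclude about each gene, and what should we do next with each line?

What we will actually write down is how many males sired offspring and how many testes had orderly cones. What we care about is whether each spermatid ends up in its own membrane. Between the two, cones must assemble, travel and sweep out cytoplasm, membrane must close around each tail, and enough sperm must reach eggs.

For the three sterile nulls, background and scorer bias are poor explanations, given matched controls and blinding. Failure to mate would not scatter cones. An earlier fault in elongation or nuclear shaping could, so I can say these genes are needed for normal individualization, though perhaps indirectly.

The fourth tempts me to write that it has no role. Residual gene function is unlikely in a verified null. Cones that move without collecting anything are also unlikely, since the bulges are large. But could wrapping fail while both scores stay normal? Phalloidin shows actin, and a bulge shows that much cytoplasm was gathered. Neither shows the membranes left behind. A cyst with a dozen spermatids still sharing a membrane could look much like a perfect one.

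Would the crosses catch that? Males generally make more sperm than a female can store, so one who lost a substantial fraction from every cyst could still be fertile. Thirty crosses make me sure that he produces some good sperm, without telling me whether it is 40 or 64 per cyst. Both assays could therefore miss the same partial defect, and our question is which genes contribute, which includes partial effects. This is only a risk, but it decides whether we discard a line.

The direct measure is electron microscopy of cross-sections through cysts the cones have already passed, counting separately wrapped spermatids per cyst, blind, in several mutant and control males.

So I would take the three sterile lines forward to transgenic rescue, fairly confident that they are required. I would record the fourth as dispensable for fertility and gross cone organization at three days, keep the stock, and make that count before ruling it out.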